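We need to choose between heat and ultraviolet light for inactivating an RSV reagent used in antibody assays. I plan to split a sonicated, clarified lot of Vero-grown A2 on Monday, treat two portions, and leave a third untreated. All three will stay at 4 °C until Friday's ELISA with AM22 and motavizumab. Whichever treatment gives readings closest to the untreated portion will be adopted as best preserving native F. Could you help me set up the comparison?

Measure your untreated reference on harvest day, and do both treatments and their assays that day too. Unfixed, Vero-grown A2 loses much of its prefusion F within a day at 4 °C and almost all by day three. By Friday, a treatment that destroys prefusion F could match your control perfectly.

1. Ask for a lot harvested at 60–63 hours, scraped and clarified cold, without sonication. Sonicated stocks especially can start with too little prefusion F to reveal any damage.
2. Split it at once. Apply heat and ultraviolet light to their portions, and assay them promptly alongside the untreated portion under live-virus containment.
3. Fix a fourth fresh portion with about 0.05% formaldehyde at 25 °C for 24 hours, then dialyze it into 550 mM sodium chloride and assay it. This slows prefusion loss and gives you another candidate reagent.
4. Use a sandwich ELISA with a capture antibody that blocks neither detector. Titrate every sample beside a stabilized prefusion standard.
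5. For each detector, choose a linear-range absorbance and multiply the standard concentration giving it by the sample's dilution factor at that absorbance. Divide the AM22 result by the motavizumab result to obtain the prefusion share.
6. Look at the fresh untreated share first. Even a gentle harvest can give a low one, in which case you should get another lot before comparing treatments.
7. Divide each treated share by the fresh untreated share to find the fraction retained. Compare total F as well, since a good ratio is of little use if both signals have collapsed.
8. Repeat the readings after one and three refrigerated days, always comparing with the harvest-day value. Confirm inactivation separately for each treatment.

Adopt the fully inactivated preparation that keeps the most prefusion F over the time you need to store it.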